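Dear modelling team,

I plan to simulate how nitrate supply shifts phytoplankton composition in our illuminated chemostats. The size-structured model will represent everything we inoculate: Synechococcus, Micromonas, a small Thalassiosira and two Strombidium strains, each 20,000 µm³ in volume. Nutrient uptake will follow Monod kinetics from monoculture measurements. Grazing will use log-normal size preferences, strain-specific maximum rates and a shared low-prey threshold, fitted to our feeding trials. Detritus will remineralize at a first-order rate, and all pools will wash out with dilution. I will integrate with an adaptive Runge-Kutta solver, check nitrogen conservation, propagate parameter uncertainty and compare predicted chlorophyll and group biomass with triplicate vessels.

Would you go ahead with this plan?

We can test this model by asking what happens in the vessels that the equations leave out. The light drives the phytoplankton, but it could also support the grazers, because some Strombidium retain working chloroplasts from their food. That would improve their survival and put some chlorophyll in the grazer pool. It requires both a retaining strain and suitable prey, however. Synechococcus has no plastids, diatoms are unlikely donors, and Micromonas, though the most plausible candidate, is much smaller than the flagellates usually exploited. Nothing here points to a large subsidy, and comparing group biomass as well as chlorophyll gives us a way to notice one.

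The medium also does more than deliver nitrate. The diatom needs silicate, and regenerated nitrogen returns largely as ammonium. With an ordinary complete medium and nitrogen as the limiting nutrient, measured Monod kinetics and first-order recycling are reasonable first approximations. Stirring can stress ciliates and walls can retain cells, but we have no particular reason to abandon uniform washout for these small suspended organisms.

Grazing is where a size-based model could most easily mislead us. A volume of 20,000 µm³ corresponds to a diameter of roughly 34 µm, so these prey are plausible food, with Synechococcus probably captured least efficiently. Equal-sized strains can feed at quite different rates, but we give each its own maximum. The shared threshold could distort the refuge available to scarce prey if the grazers differed greatly in size or feeding method. Here they are the same size and genus, and the threshold comes from our own feeding trials. One strain may exclude the other, which would be a legitimate prediction.

Finally, adaptive integration should handle predator-prey oscillations in so small a system, and the nitrogen balance will expose bookkeeping errors.

I am reasonably confident that the remaining risks are ordinary approximations that the vessel comparison will test, so I would go ahead as planned.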